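Different things can make the same mark in an image. When a gas detector maps radioactive particles in resin, trapped air and dust add convincing spots, probably by electrical discharge. Filtering spots by their energy cannot reliably separate real particles from false ones. Identity needs separate evidence, such as whether the signal holds steady.

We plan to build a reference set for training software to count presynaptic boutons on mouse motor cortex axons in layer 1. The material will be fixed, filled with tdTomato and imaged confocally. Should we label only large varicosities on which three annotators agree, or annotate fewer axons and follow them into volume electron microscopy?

The first option judges by form alone, and observers will agree on a good imitation as readily as on the real thing. Non-synaptic swellings are our false hotspots, and the size rule is our energy filter. Larger swellings are more often synaptic, but none is certain, so the software could learn to accept mimics and ignore small boutons.

Choose the second option. Varicosity counts can both include non-synaptic swellings and miss synapses between them. Reports differ between laboratories, whether through pathway or method is unknown, so we must check our own.

1. Mark varicosities optically, then align the electron microscopy using vessel branch points.
2. Label each varicosity by its synaptic specializations, giving the synaptic fraction p.
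3. Search the shafts, giving the fraction s of presynaptic sites detected optically.
4. Remeasure both for the software's detections on held-out axons, and multiply its densities by p/s for this pathway and method only.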